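# Clearing early Xenopus embryos for paraffin sectioning

Expect yolk-rich early Xenopus embryos to section better after overnight clearing in xylene. The usual warning that xylene makes tissue brittle encourages short clearing, which may be too little for these embryos. The improvement rests on bench experience, and its size is not known. High yolk content is a possible explanation that has not been shown.

The following schedule is workable, though not proven better than others. Fix in MEMFA for at least one hour and leave in 70% ethanol for 24 hours. Dehydrate for one hour in absolute ethanol, then one hour in absolute isopropanol. Clear in pure xylene for 12–16 hours, with room temperature as a reasonable default. Infiltrate with paraffin at 65°C for one hour, embed, and cut at 8–10 μm.

Biotin-dextran remains detectable after this treatment, and the sections are good enough for lineage mapping from blastula to tadpole. To detect it, pass slides through xylene, absolute ethanol and 70% ethanol for two minutes each. Wash twice for five minutes in binding buffer (100 mM Tris–HCl, 150 mM NaCl, pH 7.5). Incubate overnight at room temperature in streptavidin–alkaline phosphatase diluted 1:5,000 in that buffer. Wash twice in binding buffer and once for five minutes in reaction buffer (100 mM Tris–HCl, 100 mM NaCl, 50 mM MgCl₂, pH 9.5). Develop overnight in 10% BM purple in reaction buffer at 4°C in the dark, then stop in 100 mM Tris–HCl, 1 mM EDTA, pH 7.4. Dehydrate in absolute methanol, air-dry completely, and mount in Vectashield.

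A benefit is not established for older stages, yolk-poor tissue or other yolky species, so keep your usual clearing time where it already works for these. Whether antigens and RNA survive the schedule is also not established.

Before committing valuable specimens, split one dehydrated batch between your usual clearing time and 12–16 hours, with several embryos each and everything else identical. Score intact sections per embryo blind. If overnight is better and your label survives, adopt it. If equal, choose whichever is convenient. If overnight is worse, shorten it. If both are poor, examine dehydration and infiltration.

If you cannot spare embryos, use the full schedule with overnight xylene for MEMFA-fixed early Xenopus embryos that are unlabelled or carry biotin-dextran.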